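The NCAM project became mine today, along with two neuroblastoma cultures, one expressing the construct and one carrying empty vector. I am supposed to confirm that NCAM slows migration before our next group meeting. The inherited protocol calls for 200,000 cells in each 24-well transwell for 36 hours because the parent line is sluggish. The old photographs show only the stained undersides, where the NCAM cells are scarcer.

Repeating this would leave me with the same ambiguity. NCAM could be tying neighbors together on a packed membrane, hiding or even reversing its effect on movement. I need about 20,000 cells per insert and an early stop, sluggish or not.

I will sample both cultures at 4, 8 and 16 hours, short of a doubling, and keep the first countable time when their unswabbed tops show mostly single cells. Low counts will mean scoring whole membranes and adding inserts. I will run 200,000 in parallel. If the time-matched NCAM-to-vector ratios disagree, I will present both and judge individual motility from the sparse one.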